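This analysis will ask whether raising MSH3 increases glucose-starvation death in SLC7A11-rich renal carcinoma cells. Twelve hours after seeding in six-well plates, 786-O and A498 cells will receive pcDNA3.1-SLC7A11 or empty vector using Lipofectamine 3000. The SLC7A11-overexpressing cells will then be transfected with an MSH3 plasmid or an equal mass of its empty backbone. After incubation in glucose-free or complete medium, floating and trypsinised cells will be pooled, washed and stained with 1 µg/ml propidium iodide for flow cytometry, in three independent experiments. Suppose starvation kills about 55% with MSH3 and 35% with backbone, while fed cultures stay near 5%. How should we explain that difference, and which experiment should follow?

If this conclusion later proved wrong, what would the controls have missed? My first thought is unequal SLC7A11. Fed cultures could sit at 5% death whatever their transporter level, hiding a difference introduced by the second transfection. But both arms come from the same SLC7A11-transfected population and receive equal DNA by the same procedure. To explain 20 percentage points, the MSH3 arm would need appreciably more transporter activity, whereas competition from expressing a second large protein should, if anything, lower SLC7A11 and protect the cells. That artefact seems unlikely. If MSH3 itself raises SLC7A11, that would be a mechanism for the effect.

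The other place I could go wrong is in naming the death. Propidium iodide reports membrane failure from any cause. Pooling floating and attached cells protects the count, and the fed cultures argue against simple plasmid toxicity, but neither identifies a pathway. That limits the mechanistic claim while leaving the difference intact.

I would therefore read 55% versus 35% as MSH3 sensitising these SLC7A11-rich cells to glucose starvation. The likeliest route is increased disulfidptosis, in which continued cystine import drains NADPH that the starved cells cannot replace, and disulfides accumulate in actin cytoskeletal proteins.

Next I would repeat the comparison as a rescue experiment, starving the cells with a disulfide reductant such as TCEP, or without cystine, alongside Z-VAD-FMK, ferrostatin-1 and necrostatin-1. I expect the first two treatments to remove most of the death and close the MSH3 gap, and the other inhibitors to do little. Before membranes fail, I would also measure NADP+/NADPH, look for actin collapse with phalloidin, and run non-reducing blots for cross-linked filamin A and talin. Blotting those lysates for MSH3 and SLC7A11 would help show whether MSH3 acts through transporter abundance or further downstream.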